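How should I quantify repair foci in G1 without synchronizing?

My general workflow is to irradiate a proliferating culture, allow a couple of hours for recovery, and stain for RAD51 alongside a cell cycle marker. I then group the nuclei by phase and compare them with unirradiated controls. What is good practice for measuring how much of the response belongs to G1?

Run a parallel culture in which mitosis is blocked from before irradiation until fixation. Otherwise your G1 group can include daughters of cells damaged in G2 or M. Checkpoints can leak, and neither phase markers, shams nor a short EdU label identify those daughters.

Give irradiated and unirradiated cultures either vehicle or nocodazole, starting an hour beforehand. Titrate from 50 ng/mL to the lowest level that accumulates mitoses and eliminates anaphases and telophases in shams. Fix 2 hours after exposure. Gate out mitotic cells, 4N cells and, using continuous EdU, S cells. Across three experiments, score around 200 G1 nuclei per condition each time.

Now compare the sham-subtracted responses. Persistence favors recruitment in G1, disappearance favors inheritance, and an intermediate value suggests a mixture. Make sure the drug spares S/G2 foci, and look for resection with RPA.

How widely inheritance matters is not well established, so check each system. For long recoveries, track live cells instead, because extended mitotic arrest itself damages DNA.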